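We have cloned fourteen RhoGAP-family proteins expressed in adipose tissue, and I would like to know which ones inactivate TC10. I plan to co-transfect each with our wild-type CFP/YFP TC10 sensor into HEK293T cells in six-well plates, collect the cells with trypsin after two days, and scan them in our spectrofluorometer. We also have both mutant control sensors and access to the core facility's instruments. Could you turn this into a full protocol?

Make one change above all others, and read the cells without lifting them. In attached HEK293T cells, overexpressed TC10 sensor reads about as high as the active mutant. Trypsinization sends it to baseline, so all fourteen proteins could look inactive even if several are good GAPs. Identical harvesting will not fix that, and you should not count on chilling.

1. Seed coated plates that can be read from below. Alongside the candidates, include sensor alone, both mutant sensors, p50RhoGAP as a positive control, Rap1GAP1 as an unrelated GAP, and cells without sensor as a blank.
2. About 48 hours after transfection, rinse gently and fix in the wells. Start with 3.7% formaldehyde for 15 minutes, then wash with PBS. Compare with live attached controls to confirm that fixation preserves the signal range.
3. Scan several positions per well under PBS in a bottom-reading plate reader, exciting near 433 nm and collecting from 450 to 600 nm. If plate background is too high, switch to widefield ratio imaging.
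4. Subtract the blank, then divide emission near 527 nm by emission near 475 nm to obtain R.
5. For sensor alone, calculate (R − R_inactive)/(R_active − R_inactive), using mutants prepared the same way. You want a value near one. If it is near zero, or p50RhoGAP does nothing, do not interpret negatives.
6. Compare each candidate with sensor alone over at least three independent transfections. Try both full-length proteins and catalytic domains where you can, since they may disagree.

A hit means that the overexpressed protein lowers TC10 activity in cells, though not necessarily directly. The evidence for the trypsin effect is limited to one sensor and cell line, so check your construct by reading a spare set of controls after detachment. If the baseline drops, your original cuvette plan is the right one for a later GEF screen.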